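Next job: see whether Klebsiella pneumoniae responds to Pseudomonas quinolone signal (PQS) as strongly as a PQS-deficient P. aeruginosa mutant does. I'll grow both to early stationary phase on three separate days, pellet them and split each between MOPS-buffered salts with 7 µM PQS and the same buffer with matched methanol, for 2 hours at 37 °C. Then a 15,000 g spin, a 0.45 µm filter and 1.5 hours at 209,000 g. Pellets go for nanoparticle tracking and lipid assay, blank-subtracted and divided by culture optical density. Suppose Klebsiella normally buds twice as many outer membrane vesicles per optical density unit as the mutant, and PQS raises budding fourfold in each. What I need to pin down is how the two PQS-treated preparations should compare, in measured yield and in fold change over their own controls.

PQS inserts into the outer leaflet of the outer membrane and expands it, encouraging buds to pinch off intact cells. Pelleting first removes most pre-existing vesicles, so the final pellet reflects release during the 2 hours, and dividing by optical density puts both species on a common biomass scale.

Could PQS also lyse cells, adding fragments that both assays would count? It would have to rupture them appreciably more than matched methanol does. However, 7 µM is below the tens of micromolar that wild-type P. aeruginosa cultures can accumulate, and PQS-associated autolysis is mainly a feature of aged or overproducing cultures. Nor should this brief, low dose act as a lytic detergent on Klebsiella, so lysis is unlikely to shift the comparison.

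Setting the mutant control to 1, I expect the treated mutant at 4, the Klebsiella control at 2 and treated Klebsiella at 8. Treated Klebsiella should therefore yield about twice as many particles per optical density unit, and twice the lipid if the vesicles are similar in size. Both rise about fourfold over their own controls, making them equally responsive.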